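A hasty reader, seeing an excised rat artery pass its viability test yet ignore flowing liquid, would call its lining insensitive to flow. But one brand of the euthanasia drug pentobarbital can almost erase that response while another, at the same dose, spares it, possibly because their additives differ.

Cereal chemists can be similarly misled when measuring the starch that survives digestion in wholemeal. Enzyme lots of equal labelled activity can give very different answers while kit controls hardly move, perhaps because something in the flour hinders certain lots.

In both cases, a property of the purchase passes for a property of the specimen.

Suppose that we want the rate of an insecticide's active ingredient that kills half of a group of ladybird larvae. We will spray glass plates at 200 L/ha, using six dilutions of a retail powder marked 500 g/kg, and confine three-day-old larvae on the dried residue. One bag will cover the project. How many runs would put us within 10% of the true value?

Every run draws on one supply taken at face value, and repetition cannot average away an error that all the repeats share. The bag corresponds to the drug brand or enzyme lot, and larval death to the response it colours. If it holds 400 g/kg, more runs will converge on a lethal rate 25% too high, flattering the insecticide's safety.

Pesticide labels can be that far out, in either direction. Unlike an unidentified additive, however, the discrepancy is directly measurable. Assay three portions of powder by chromatography against a certified standard, and dose accordingly. Analyse each spray solution, and measure deposits before, during and after spraying. Fit a pilot curve against measured concentration multiplied by measured deposit, and choose the number of runs from the scatter that remains.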